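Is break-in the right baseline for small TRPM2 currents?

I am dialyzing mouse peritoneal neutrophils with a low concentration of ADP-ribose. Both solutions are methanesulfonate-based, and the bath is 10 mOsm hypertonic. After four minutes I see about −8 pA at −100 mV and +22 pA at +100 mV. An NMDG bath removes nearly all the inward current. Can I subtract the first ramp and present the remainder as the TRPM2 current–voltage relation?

That subtraction keeps everything that developed after break-in, which probably includes anion current. In neutrophils, simply dialyzing the cell activates the current usually attributed to swelling, and an extra 10 mOsm will not stop it. Even bulky gluconate permeates, so do not count on methanesulfonate being excluded. TRPM2 is roughly linear, which makes your outward excess suspicious. The NMDG result identifies only the inward current as cationic.

Record again with 100 µM NPPB present throughout. Perforated patch would also avoid the problem, but ADP-ribose cannot pass through amphotericin pores. Blockers can affect cation channels, so check NPPB against your NMDG-sensitive inward current or, better, against TRPM2 activated by an external stimulus in perforated patch.

I would use gluconate on both sides, keep internal ionic strength around 150 mM and top up calcium to compensate for binding.

I cannot predict how much contamination your recipe leaves. To check, move from gluconate to a chloride bath at four minutes, preserving free divalents and accounting for junction potentials. If the outward limb grows, you are still recording anions.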